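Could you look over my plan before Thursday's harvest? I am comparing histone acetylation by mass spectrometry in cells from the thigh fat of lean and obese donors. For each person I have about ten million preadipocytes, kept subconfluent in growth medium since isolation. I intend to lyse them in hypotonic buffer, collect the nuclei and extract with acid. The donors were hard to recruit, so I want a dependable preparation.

Your plan suits these cells. Collecting nuclei becomes a liability with mature adipocytes, where a fat droplet fills nearly the whole cell. There, the step can lose much of the histone while removing little cytoplasm, so whole cells are better homogenized straight into acid. Your preadipocytes have stayed in growth medium and have not differentiated. They have ordinary cytoplasm that is worth removing, and their nuclei pellet readily.

1. Wash the cells in cold phosphate-buffered saline.
2. Swell and lyse them for 30 minutes in cold hypotonic buffer containing protease inhibitors and a deacetylase inhibitor such as sodium butyrate. Confirm lysis under the microscope.
3. Collect the nuclei at 10,000 × g for 10 minutes at 4°C.
4. Resuspend them in 0.2 M sulfuric acid and rotate in the cold for at least 2 hours.
5. Clear at 16,000 × g for 10 minutes, precipitate the supernatant with trichloroacetic acid, and wash with cold acetone.

Process lean and obese samples side by side, and inspect the histone bands on a gel before digestion.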